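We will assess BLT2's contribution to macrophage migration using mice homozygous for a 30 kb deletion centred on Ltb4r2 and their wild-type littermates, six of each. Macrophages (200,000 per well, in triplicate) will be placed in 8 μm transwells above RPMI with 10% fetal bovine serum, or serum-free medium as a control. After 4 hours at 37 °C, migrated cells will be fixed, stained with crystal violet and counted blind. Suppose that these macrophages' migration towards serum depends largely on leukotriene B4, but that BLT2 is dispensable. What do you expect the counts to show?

If BLT2 is dispensable, my first thought is that losing it should leave migration unchanged, because macrophages would sense leukotriene B4 through the high-affinity receptor, BLT1. But that requires BLT1 to survive the deletion, so I need to consider what those 30 kb contain.

BLT1 is encoded by Ltb4r1, which lies immediately beside Ltb4r2 on mouse chromosome 14. The two are compact genes within a few kilobases of each other. A deletion centred on Ltb4r2 extends about 15 kb each way, so it should remove Ltb4r1 as well. These mice would then lack both leukotriene B4 receptors. Other close neighbours, including the overlapping Cideb gene, would also be affected, although losing BLT1 is enough to change the prediction.

Could other attractants in serum hide that loss? Serum contains several, and I would expect them to sustain some migration. But they would have to carry most of the response to mask the defect, and here the response depends largely on leukotriene B4.

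I therefore expect substantially fewer migrated cells from the deletion mice than from their wild-type littermates in the serum wells, falling towards the serum-free background, with low and probably similar counts for both genotypes without serum. That would look like a requirement for BLT2 while actually reflecting loss of BLT1. I would check the breakpoints against the genome annotation and measure Ltb4r1 transcript in the macrophages. To test BLT2 itself, I would use a small inactivating mutation in Ltb4r2 with BLT1 expression confirmed to be normal, which should give wild-type counts. In the existing cells, restoring BLT1 should rescue migration, whereas restoring BLT2 should do little.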